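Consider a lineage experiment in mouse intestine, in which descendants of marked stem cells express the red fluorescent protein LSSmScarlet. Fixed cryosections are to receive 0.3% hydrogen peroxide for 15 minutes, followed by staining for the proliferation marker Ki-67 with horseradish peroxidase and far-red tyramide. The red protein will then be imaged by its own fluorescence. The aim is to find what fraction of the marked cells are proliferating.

The telling detail is that the reporter is read after a peroxide step. Although 0.3% is the gentle form of this block, it abolishes the fluorescence of purified LSSmScarlet in saline buffer within 15 minutes. How much of that carries over to fixed tissue is unsettled, but any substantial loss would remove marked cells from the count, beginning with the dimmest.

Two spare sections decide the matter. Image both, treat one with the block and the other with buffer for equally long, wash, and image the same cells with unchanged settings. Calculate retention as intensity after divided by intensity before, subtracting background from each, and count the detectable cells. The buffer section shows what handling and imaging alone cost.

When retention and counts match, keep the block and confirm once through the complete protocol, since tyramide buffer also contains a little peroxide. When the blocked section fares worse, first try detecting Ki-67 with a far-red dye-conjugated secondary antibody and no block. Where the block proves indispensable, record the reporter first and align those images with the stained ones.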